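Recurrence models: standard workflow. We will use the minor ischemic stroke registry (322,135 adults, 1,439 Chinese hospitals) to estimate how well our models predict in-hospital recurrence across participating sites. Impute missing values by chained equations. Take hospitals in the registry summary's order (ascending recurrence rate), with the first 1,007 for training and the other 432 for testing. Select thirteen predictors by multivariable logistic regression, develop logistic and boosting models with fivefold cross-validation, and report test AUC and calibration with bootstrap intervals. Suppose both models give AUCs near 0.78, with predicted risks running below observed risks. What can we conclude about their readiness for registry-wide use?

Because hospitals were ordered by recurrence rate, the models learn from the lowest 70% of sites and are tested on the highest 30%. Both inherit a low baseline risk, so underprediction is expected unless the thirteen predictors fully explain the differences between hospitals. Cross-validation and bootstrapping cannot remove that selection. The AUC of 0.78 suggests useful ranking at high-recurrence sites, but neither it nor the calibration represents the whole registry, and recalibrating to these sites would overpredict elsewhere.

Registry-wide readiness is therefore not established. Reassign hospitals at random, stratified by recurrence rate, refit imputation, predictor selection and both models using only the training sites, and then reassess performance.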